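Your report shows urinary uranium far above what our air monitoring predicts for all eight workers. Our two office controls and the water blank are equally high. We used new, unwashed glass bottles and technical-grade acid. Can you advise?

This is almost certainly contamination from collection, since the water blank is as high as the urine. The likeliest sources are the technical-grade acid and the unwashed glass, which can leach uranium. Please don't assign doses from these results or subtract the blank, as contamination can vary between bottles.

Resample all ten people promptly, away from the work area, using acid-washed polyethylene bottles. Use trace-metal-grade nitric acid to about 1% by volume, or send the samples chilled for us to acidify, and include two water blanks.

Send us some original acid and two unused bottles too, so we can test each separately. If the new blanks are clean but workers remain high, investigate a real intake. If the office controls also remain high, check their drinking water.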